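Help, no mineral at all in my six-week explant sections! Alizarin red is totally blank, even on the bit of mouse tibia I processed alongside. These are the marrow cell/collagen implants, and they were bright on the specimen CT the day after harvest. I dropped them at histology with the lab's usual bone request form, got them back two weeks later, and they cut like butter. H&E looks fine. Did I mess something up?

Your samples were almost certainly decalcified. The usual bone request at most histology labs includes EDTA or acid treatment before paraffin embedding, which removes the calcium that alizarin red binds. That fits the two-week turnaround, easy cutting and blank tibia. Your CT shows that the implants had mineralized, so the experiment itself is probably fine.

Ask histology what the form specified, and have them hold any unprocessed tissue. If they say there was no decalcification, scan a block. If the mineral is still there, repeat the stain with fresh 2% alizarin red at pH 4.1 to 4.3, alongside a known calcified section. If it has gone, ask about acidic or unbuffered fixative.

You can't restore the mineral, and von Kossa will be blank too, but you can still get plenty from these samples:

- Use the CT for mineral volume, and for density if you have a phantom calibration.
- Look on the H&E for osteocytes in lacunae, osteoblasts lining the matrix, and marrow spaces. These distinguish true bone from calcified collagen, which alizarin alone cannot do.
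- Add Masson's trichrome or picrosirius red under polarized light to show matrix organization.
- Try osteocalcin or osterix immunostaining, which usually works well after EDTA but less reliably after strong acid.

Next time, fix in neutral buffered formalin for 24 to 48 hours, transfer to 70% ethanol, scan, and halve each implant. Send one half for EDTA and paraffin, and the other in a separate pot marked "DO NOT DECALCIFY, for mineral staining." Ask for methyl methacrylate embedding, which gives the best morphology, or tape-supported cryosections, which are quicker and better for enzyme and antibody staining. Small, lightly mineralized implants will often cut in paraffin without decalcification, but tell the technician to skip surface decalcifier on the block too.

Keep including that piece of tibia, since it is what showed that the problem came after harvest.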